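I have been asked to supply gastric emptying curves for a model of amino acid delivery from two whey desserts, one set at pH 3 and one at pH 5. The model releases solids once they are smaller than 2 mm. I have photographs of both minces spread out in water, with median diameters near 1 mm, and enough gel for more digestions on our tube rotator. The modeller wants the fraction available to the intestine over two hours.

A hasty calculation would release both desserts almost at once, and could badly overstate early delivery from the acidic one. Minced pH 3 whey gel is sticky, and its clumps can survive gentle tumbling and stay on a sieve that equally fine pH 5 mince passes. My photographs show separated, undigested fragments. Above all, I need pictures of undisturbed digesta.

1. I will photograph fresh mince undiluted and dispersed, then sacrifice separate imaging and sieving tubes at each time.
2. I will gently pour each imaging tube into a wide dish and photograph it immediately in its own fluid, without diluting, staining, rinsing or brushing. Tilting will show which pieces travel together.
3. With watershed splitting off, I will measure each clump as one object, using d = 2√(area/π), and report the share of area in objects above 2 mm.
4. Only then will I disperse it and photograph again. An intact to dispersed ratio of area-weighted median diameters above one, beyond replicate scatter, suggests clumping. A nonsticky gel will gauge accidental overlap.
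5. I will sieve the other tube, photograph the residue before a minimal, identical rinse, and test whether extra rinsing increases passage.
6. I will weigh aliquots promptly to limit evaporation and calculate passage as 100 × blank-corrected filtrate nitrogen / initial gel nitrogen.
7. I will track free amino groups and pH, since the pH 5 gel can raise the digest pH and suppress pepsin.

Residue that disperses into pieces below 2 mm points to clumping, so a late rise in passage may be clumps separating rather than further proteolysis. Paired imaging is untested, so I will pilot it against the sieve. The modeller will get measured passage curves, with a warning that more forceful mixing could remove much of the delay.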